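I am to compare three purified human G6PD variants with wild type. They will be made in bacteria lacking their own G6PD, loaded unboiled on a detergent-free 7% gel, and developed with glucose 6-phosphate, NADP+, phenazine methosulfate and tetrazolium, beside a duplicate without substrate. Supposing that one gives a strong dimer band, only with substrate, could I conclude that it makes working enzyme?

Contaminating host enzyme is the obvious worry, but this strain has none.

What gives me pause is inferring function from a band, since an assembly can survive without doing its job. On partially native gels, with unboiled samples run into SDS, healthy G6PD is about 70% monomer, while severe variants can persist as a slow, probably distorted dimer. There I would measure each dimer band's share of the lane and count excess slow dimer as a defect, checking against activity because laboratories' results differ.

But that mistake needs a stain that shows protein whether or not it works. My colour forms when the enzyme oxidises its substrate and makes NADPH, so an inactive dimer would be invisible. I can run the gel as planned, and conclude from a substrate-dependent band that the variant is active under these conditions.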